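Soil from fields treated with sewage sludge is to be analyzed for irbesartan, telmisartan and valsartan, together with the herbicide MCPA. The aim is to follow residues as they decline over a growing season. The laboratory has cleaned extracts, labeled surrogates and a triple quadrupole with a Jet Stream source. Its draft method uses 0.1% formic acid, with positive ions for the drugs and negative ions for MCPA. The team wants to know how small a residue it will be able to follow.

A peak arises when molecules leave the column, become ions in the spray and produce the monitored fragment. Below saturation, its area can be written A = c × V × R × M. Here c is concentration, V is injection volume, R is the compound's response in a given eluent and source, and M is the matrix factor, equal to one in solvent.

The largest available change is likely to lie in R. Although acid seems the natural way to make [M+H]+, most sartans can respond about tenfold better on a Jet Stream source in 1 mM ammonium fluoride. Begin with that additive and examine both polarities.

To isolate R, hold c and V constant and use solvent standards. Then mean fluoride area / mean formic acid area equals the ratio of the two responses. Obtain the means from replicates, with thorough flushing between additives and windows wide enough for pH-driven retention changes.

This equality requires linearity even after a rise of tenfold or more. About 5–10 ng/mL at 2 µL is a sensible level, whereas a concentrated standard can saturate and conceal the gain.

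Since R belongs to each compound, calculate four separate ratios. MCPA as [M−H]− should change by mere tens of percent, so choose the eluent for the sartans and record MCPA in negative mode within the same run. Some sartans may gain less, and the estimate is not established across laboratories or source designs.

Detectability also depends on noise. Run a dilution series and locate the concentration where the weaker transition gives a signal-to-noise ratio of 10.

Only M remains. Subtracting the native signal from a spiked soil extract leaves the response of the added amount, so the matrix effect is 100 × (spiked extract area − unspiked extract area) / solvent standard area. Aim for 80–120%, and retain the labeled surrogates to correct for remaining suppression.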